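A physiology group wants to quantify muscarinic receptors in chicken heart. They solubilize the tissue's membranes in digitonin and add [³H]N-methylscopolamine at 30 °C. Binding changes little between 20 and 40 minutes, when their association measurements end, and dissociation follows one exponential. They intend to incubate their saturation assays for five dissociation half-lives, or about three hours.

Binding to solubilized receptors can pass through a maximum before reaching equilibrium, apparently because sites gradually adopt lower affinity.

Question 1. Do these observations justify three hours?

They do not. The flat stretch could be a maximum, and single-exponential dissociation cannot exclude that. Under these conditions, M2 from Sf9 cells peaks near 20 minutes, holds a lower level over hours 9 to 21, and needs about 15 hours. Earlier readings overstate binding.

Question 2. How should the group choose its time?

Chicken heart may behave differently, so they should track specific binding at three concentrations bracketing Kd, repeatedly within the first hour and again at 3, 6, 9, 15, and 21 hours. They should select a time when every trace has reached its lasting level, then verify those levels against an independent saturation curve.

Question 3. Would falling counts prove denaturation?

They would not. Loss that continues suggests inactivation, but a stable, nonzero remainder favors redistribution. Restoring binding with a late saturating addition would argue against the death of an unstable fraction.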